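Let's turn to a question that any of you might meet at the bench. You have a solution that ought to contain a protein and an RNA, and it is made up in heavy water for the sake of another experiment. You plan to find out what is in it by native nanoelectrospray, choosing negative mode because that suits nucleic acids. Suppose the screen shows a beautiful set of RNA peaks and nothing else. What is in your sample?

There is RNA, and there may be plenty of protein too. In negative mode, D₂O suppresses many peptides and proteins while RNA stays easy to detect. Spray a small basic protein from unbuffered water through a 10–15 µm emitter, and you should expect roughly tenfold less signal-to-noise at 25% D₂O. At 90%, expect no signal. Don't just blame its positive charge, because it gives clear negative ions from H₂O, and moderately acidic protein suffers too. Extra sodium adducts likely spread the signal over many peaks, although poorer spraying or desolvation could be the cause instead.

So the habit that matters most is to look for peptides and proteins in H₂O or in positive mode.

What if you need negative mode and heavy water? First, before you interpret any gap, run matched aliquots in H₂O and in your working D₂O fraction. Keep the buffer, concentration, emitter size and settings the same. Partial deuteration broadens the isotope envelope, and that alone can about halve a small protein's signal-to-noise at 25% D₂O. If you lose far more than broadening accounts for, your solvent is skewing the measurement.

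Second, to get protein peaks, use fine emitters. An opening of about 1 µm gives resolved peaks in nearly 90% D₂O, with some extra adducts remaining. Ammonium acetate also cuts sodium adducts. In-source activation brings back part of the signal, and 100 V works in 50% D₂O, though the setting depends on the instrument and can break up noncovalent complexes. These remedies work for an isolated protein. Their benefit isn't established for peptides, complexes or a mixture like ours, so judge them against your H₂O aliquot.

Third, you can put the suppression to work. When peptide peaks hide an RNA you want to see, choose negative mode and about 90% D₂O. Wide emitters with no ammonium salt will do, but the spectrum won't represent the mixture's composition.

For the sample on our screen, then, record the RNA as present, switch polarity and go looking for the protein.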